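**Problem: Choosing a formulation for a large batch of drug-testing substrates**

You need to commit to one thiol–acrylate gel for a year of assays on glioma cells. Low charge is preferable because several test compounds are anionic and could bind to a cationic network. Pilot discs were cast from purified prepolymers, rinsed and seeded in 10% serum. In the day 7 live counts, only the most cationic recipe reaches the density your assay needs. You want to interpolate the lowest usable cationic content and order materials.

**Likely cause:** The pilot curve may overstate how much charge you need. Cured gels can inhibit colonization after a short rinse, probably because free polymer or solvent remains, and high charge conceals the inhibition. Purifying the finished discs can raise counts on low-charge recipes severalfold or more. Interpolating now could commit you to drug binding that was avoidable.

**Remedy:** Hold the order and rebuild the curve with dialyzed discs.

1. Recast the whole series, neutral recipe included, so that dialyzed and rinse-only discs are ready on the same day.
2. Keep the cell-free dialysis discs in a large volume of water for several days, renewing it every day. No minimum time is established.
3. Soak them for one hour in 70% ethanol. Treat some undialyzed discs likewise, since ethanol may also extract material.
4. Pass all discs through three sterile PBS washes and one hour in medium at 37°C.
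5. Seed them with tissue culture plastic controls. Take an attachment count within a few hours, followed by live density, spread area and circularity (4π × area/perimeter²) at days 3 and 7.
6. Compare the cationic-to-neutral density ratio across treatments, and run a two-way ANOVA on biological replicates to test whether purification changes the charge effect.
7. Increase the dialysis time until neutral discs show no further gain. Confirm that stiffness and swelling in PBS remain acceptable, because ester crosslinks can break down in water.

**Decision:** Choose the least charged recipe that meets both your density and morphology requirements after dialysis. If recovery of the neutral gel brings the ratio near one, you may need no charge at all. Weakly charged gels can regain numbers while their cells stay rounded, so inspect the images. Write the dialysis and ethanol steps into the batch specification.

**Limits:** The supporting evidence is limited, and the inhibitory substance is unknown. Repeat the check if you change cell line or remove serum, since adhesive motifs may then be needed.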